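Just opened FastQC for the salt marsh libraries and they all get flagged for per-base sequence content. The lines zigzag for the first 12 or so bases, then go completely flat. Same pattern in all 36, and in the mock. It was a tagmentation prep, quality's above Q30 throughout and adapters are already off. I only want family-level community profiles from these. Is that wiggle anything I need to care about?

No, that wiggle is normal for tagmentation libraries. The transposase has a mild sequence preference where it inserts, so the first dozen or so bases have uneven composition, and FastQC flags it because it expects random starts. Flat lines afterwards and the same pattern in all 36 libraries and the mock are just what you should see.

Those bases are real, correctly called sequence from your organisms, so leave them on. Trimming would tidy the plot, but it wouldn't change which fragments were sampled, and shorter reads classify slightly less well.

You can go straight on to profiling:

1. Classify the reads with Kraken2 against a broad database, ideally one based on GTDB, since salt marsh organisms are poorly represented in the standard one. A confidence setting of 0.05 to 0.1 is a reasonable start.
2. Run Bracken at family level, using the read length closest to yours.
3. Compare the mock with its expected composition, and use any unexpected families to guide a minimum abundance cutoff.

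Expect a large unclassified fraction in the marsh samples even if the mock classifies almost completely, and report that fraction alongside the profiles.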